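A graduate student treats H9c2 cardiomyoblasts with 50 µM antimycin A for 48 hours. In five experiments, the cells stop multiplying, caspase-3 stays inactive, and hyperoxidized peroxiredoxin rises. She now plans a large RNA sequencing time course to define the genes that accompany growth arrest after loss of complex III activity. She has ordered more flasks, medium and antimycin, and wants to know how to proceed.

**Question 1. Can she already call the resulting gene list a signature of complex III arrest?**

No. She first needs to reproduce the arrest with different antimycin lots. The drug is a mixture obtained by fermentation, and a saturating dose may expose additional activities. One lot can arrest H9c2 cells while others allow nearly normal growth, with similar peroxiredoxin hyperoxidation. If her five experiments shared a vial, they also shared its peculiarities.

**Question 2. What should she do before sequencing?**

She should gather about three lots from at least two suppliers, including her remaining material, and record their numbers. Each independent experiment should contain vehicle and every lot over a dose range, with oxygen consumption confirming inhibition throughout treatment. She should use one serum batch, then confirm in a second, since serum can alter sensitivity.

She should count nuclei, calculate doublings as log2(final count/initial count), and report each lot's difference from vehicle separately. EdU will show DNA synthesis, and Annexin V/7-AAD can reveal mild death that caspase-3 misses. MTT could conceal cell loss because treated cells enlarge. Finally, she should compare ATF4, CHOP and HO-1 across lots on one blot. Unusually strong induction is a warning, although there is no validated cutoff.

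**Question 3. How does the outcome affect her time course?**

If all lots arrest growth at doses that block respiration, and ideally myxothiazol does too, her interpretation is supported. If cells keep dividing under any lot that maintains the block, inhibition alone is insufficient in her conditions, and her signature could largely describe one preparation. She should report that disagreement without averaging it away.

Her new order may give almost control-like density, so she should pilot it and seed with room for full growth. Evidence on lot differences is limited, and only her own comparison can show whether a lower dose removes them.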